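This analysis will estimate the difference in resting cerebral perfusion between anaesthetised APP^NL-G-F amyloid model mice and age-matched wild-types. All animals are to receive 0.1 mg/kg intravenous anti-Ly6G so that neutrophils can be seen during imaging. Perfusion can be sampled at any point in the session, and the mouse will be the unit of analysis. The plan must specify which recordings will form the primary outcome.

Comparing genotypes after identical injections assumes that both respond alike. However, this dose raises cerebral flow in this model without a detected rise in wild-types, which can conceal part of the deficit. Because results differ between labs, we will check locally by giving model mice antibody or an equal volume of vehicle and comparing changes from baseline over the normal imaging period. A greater rise with antibody will indicate that labelling alters the measurement. The primary outcome will be wild-type minus model perfusion, calculated from recordings made before any antibody is given.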